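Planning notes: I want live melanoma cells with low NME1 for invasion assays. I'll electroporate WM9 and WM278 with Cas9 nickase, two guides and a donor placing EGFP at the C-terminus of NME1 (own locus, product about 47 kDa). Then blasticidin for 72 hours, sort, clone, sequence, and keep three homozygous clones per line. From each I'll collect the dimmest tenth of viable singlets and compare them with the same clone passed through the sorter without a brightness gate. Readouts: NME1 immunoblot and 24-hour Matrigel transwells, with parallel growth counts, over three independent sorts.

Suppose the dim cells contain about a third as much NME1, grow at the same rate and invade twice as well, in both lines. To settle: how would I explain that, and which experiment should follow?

A bulky EGFP tag could alter NME1's location or assembly into hexamers. However, both arms come from the same homozygous clone and carry the same fusion, so a general tag effect would not create the difference between them. It mainly limits how confidently you can extend the result to native NME1.

A dim gate also favours small cells, which may cross pores more easily. Size alone is unlikely to give a threefold drop on a blot loaded for equal protein, though, and your scatter data will show any imbalance. The more substantial issue is that sorting selects everything that travels with low NME1, so the protein could be marking an invasive state without causing it.

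I would explain the result as variation within clones, probably non-genetic, in which low-NME1 cells are more invasive. That fits NME1's known suppressor role, and your controls account for growth and sorter stress. Next, restore NME1 in freshly sorted dim cells to roughly the ungated level, using an inducible untagged construct and a matched control, and repeat the transwells. Pair this with knockdown to about a third in the parental lines. If restoration reduces invasion and knockdown increases it, NME1 dosage is a cause of the difference.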